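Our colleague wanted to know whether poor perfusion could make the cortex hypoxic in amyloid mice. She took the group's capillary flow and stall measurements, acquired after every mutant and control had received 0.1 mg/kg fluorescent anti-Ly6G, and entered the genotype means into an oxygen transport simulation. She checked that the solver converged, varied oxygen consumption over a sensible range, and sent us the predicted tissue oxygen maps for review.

The main weakness lies in the inputs. Anti-Ly6G can increase cerebral flow in amyloid mice even at a labelling dose too low to deplete neutrophils, most likely because the cells grip the endothelium less firmly. Controls, with hardly any plugged capillaries, gain little or nothing. The simulation may thus describe a partly treated brain and predict too little hypoxia.

She should rerun it with flow and stall counts obtained using plasma dye only. To salvage the existing flow data, she needs age-matched mice of each genotype, imaged in the same regions before injection and at her usual delay afterwards, alongside isotype controls. This also checks whether the effect occurs in her animals, which matters because support for it is slim and inconsistent across labs.

She can then divide each group's flow by one plus its own drift-corrected fractional rise, compare the resulting deficit with the calibration animals' baseline deficit, and carry the uncertainty through the simulation. Until then, the maps describe cortex after anti-Ly6G and cannot rule out hypoxia in untreated mutants.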